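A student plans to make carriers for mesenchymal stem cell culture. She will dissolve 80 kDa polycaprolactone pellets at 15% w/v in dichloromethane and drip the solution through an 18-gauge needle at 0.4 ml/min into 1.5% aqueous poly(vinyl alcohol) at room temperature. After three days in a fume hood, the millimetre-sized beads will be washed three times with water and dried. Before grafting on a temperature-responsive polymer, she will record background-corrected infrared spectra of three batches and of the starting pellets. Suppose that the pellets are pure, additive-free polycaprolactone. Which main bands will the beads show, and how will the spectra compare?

All three batches will show the ordinary polycaprolactone spectrum, closely matching one another and the pellets. The strongest band will be the ester C=O stretch at about 1720–1725 cm⁻¹. The asymmetric and symmetric CH₂ stretches will appear near 2945 and 2865 cm⁻¹, with CH₂ bending and wagging between about 1470 and 1365 cm⁻¹. There will also be a backbone C–O and C–C band near 1293 cm⁻¹, associated with the crystalline phase, C–O–C stretches near 1240 and 1165 cm⁻¹, and CH₂ rocking near 730 cm⁻¹.

The spectra match because bead formation is a physical process. The polymer dissolves and then solidifies as the solvent leaves, and three days in water at room temperature causes negligible hydrolysis. Dichloromethane boils at about 40 °C, so very little will survive the evaporation and drying.

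One might wonder about poly(vinyl alcohol), since a little stays adsorbed after washing. To alter the spectrum appreciably, it would have to make up a fair share of the material sampled. An adsorbed layer is only nanometres thick, whereas even attenuated total reflectance probes roughly a micrometre or two, so it would add at most a faint, broad O–H feature near 3300 cm⁻¹.

Small intensity differences may arise from crystallinity or sample contact, but the band positions will be essentially unchanged, giving her a sound baseline for the grafting step.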